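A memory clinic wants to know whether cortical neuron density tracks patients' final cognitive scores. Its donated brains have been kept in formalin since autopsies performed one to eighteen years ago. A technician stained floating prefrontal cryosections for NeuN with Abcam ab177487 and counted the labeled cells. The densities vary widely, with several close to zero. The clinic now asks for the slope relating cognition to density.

**1. Most people would first regress cognitive score on these counts. Why could that mislead?**

The counts may mainly reflect storage time. Rabbit ab177487 labels neurons after a year in formalin but can miss nearly all of them from five years onward. No covariate can recover undetected cells.

**2. How can the clinic obtain usable densities?**

It should confirm with cresyl violet that the blank sections contain neurons, then test mouse ab104224 at 1:5,000, after citrate retrieval, on its earliest and latest brains. This antibody can work after twenty years. Both reagents are monoclonal, so performance in equally old tissue must decide. Findings differ among laboratories, which makes this local test necessary. If it succeeds, every donor should be restained identically and recounted.

**3. What model should follow?**

Using one mean density per donor, fit score = intercept + b₁ × density + b₂ × fixation years + b₃ × age, and report b₁. Duration stays in because even ab104224 fades somewhat. Any supporting stain needs its own adjustment, since Iba1 and Nissl weaken while GFAP may intensify.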